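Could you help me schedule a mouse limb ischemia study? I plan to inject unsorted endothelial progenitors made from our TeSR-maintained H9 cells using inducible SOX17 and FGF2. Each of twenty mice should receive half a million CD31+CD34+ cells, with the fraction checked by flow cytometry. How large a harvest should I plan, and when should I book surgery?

Allow time to grow the H9 cells in E8 first; three passages may suffice. They then become about 90% CD31+CD34+, whereas TeSR cultures convert less well. Simply scaling up your present cultures would put more unconverted cells into each mouse.

Divide the required ten million double-positive cells by the purity. At 0.9, you need about eleven million harvested cells, plus a handling margin. Keep FGF2 at 25 ng/mL from day 2, and check both markers on days 5 and 8 in a pilot. Start E8 now, and book surgery once that pilot fixes your harvest day.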